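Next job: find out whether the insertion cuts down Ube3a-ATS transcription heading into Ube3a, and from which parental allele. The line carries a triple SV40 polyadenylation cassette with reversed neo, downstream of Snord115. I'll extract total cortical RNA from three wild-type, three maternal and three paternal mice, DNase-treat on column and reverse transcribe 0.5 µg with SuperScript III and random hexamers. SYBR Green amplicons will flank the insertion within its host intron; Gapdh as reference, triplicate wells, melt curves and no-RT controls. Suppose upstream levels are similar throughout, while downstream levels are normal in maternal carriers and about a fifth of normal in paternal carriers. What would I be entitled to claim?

Loss of a downstream amplicon could reflect splicing of a transcript that continues past the cassette. Here, however, both targets lie in the same intron, so ordinary splicing removes them together. Random priming of total RNA also captures unspliced, nascent transcripts. A cassette-induced splice would have to preserve the upstream target while shortening the downstream target's lifetime roughly fivefold. That is possible, but much less likely than three polyadenylation signals causing cleavage and termination.

Reduced initiation or general loss of the transcript also fits poorly, since either should lower the upstream signal. Normal levels in maternal carriers agree with the established paternal expression of Ube3a-ATS.

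With clean no-RT controls and melt curves, the supported claim is that paternal inheritance of the insertion reduces cortical Ube3a-ATS RNA downstream of the cassette by about 80%, leaving upstream levels intact, while maternal inheritance has no detectable effect. This is good evidence for premature truncation of the paternal transcript heading towards Ube3a, with the remaining fifth probably reflecting readthrough. The figure describes steady-state RNA, so it is only an approximate termination efficiency. Unsilencing of paternal Ube3a would need its own allele-specific RNA or protein measurement.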